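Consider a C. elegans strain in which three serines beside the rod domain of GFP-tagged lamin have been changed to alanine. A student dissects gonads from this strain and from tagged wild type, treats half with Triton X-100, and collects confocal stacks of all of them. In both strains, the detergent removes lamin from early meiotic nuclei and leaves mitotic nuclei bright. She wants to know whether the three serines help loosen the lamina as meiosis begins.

At meiotic entry, some lamin normally moves from the nuclear rim to the interior, and this movement can fail even when detergent still strips the protein away. Phosphorylation at the remaining sites may be enough to permit extraction. The untreated gonads must therefore be analyzed as a main result.

Select mitotic nuclei and crescent-shaped transition-zone nuclei in each untreated gonad. Use one equatorial plane per nucleus, since projections mix rim with interior, and confirm that the interior exceeds background. From mean intensities, calculate Q = (rim − background)/(interior − background). Then calculate D = mean transition-zone Q/mean mitotic Q for each gonad, and compare genotypes directly with gonads as replicates.

Wild type should give D below 1. A mutant value shifted toward 1, despite normal extraction, indicates that the serines contribute, probably alongside other sites. If both assays look normal, report no detectable effect and try larger site combinations. Evidence for the ratio's greater sensitivity is limited and no cutoff is established, so include a known resistant control and choose sample size from pilot variance.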